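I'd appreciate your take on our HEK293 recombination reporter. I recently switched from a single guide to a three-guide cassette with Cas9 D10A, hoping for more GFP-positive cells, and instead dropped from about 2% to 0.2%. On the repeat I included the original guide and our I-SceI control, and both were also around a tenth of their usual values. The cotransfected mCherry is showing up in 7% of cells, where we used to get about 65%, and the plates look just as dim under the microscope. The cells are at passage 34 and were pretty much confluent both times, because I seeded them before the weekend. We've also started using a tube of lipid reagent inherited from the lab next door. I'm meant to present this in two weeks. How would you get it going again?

Your transfection is failing: mCherry and all three GFP readouts fell about tenfold, so the cassette may be fine. Confluence is the likeliest cause, followed by the inherited lipid.

1. Thaw an early-passage vial today as backup.
2. Seed your current cells 18 to 24 hours ahead, aiming for 60 to 70% confluence.
3. Compare inherited and fresh lipid using mCherry, reading the next day. If both work, density was responsible. If only fresh works, discard the old tube. If neither does, use the thawed cells and fresh DNA.
4. Once mCherry exceeds 50%, compare the cassette, single guide, I-SceI and a no-guide control. Score GFP among mCherry-positive cells at 72 hours.

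Stagger replicates a day or two apart to fit three in before your talk.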